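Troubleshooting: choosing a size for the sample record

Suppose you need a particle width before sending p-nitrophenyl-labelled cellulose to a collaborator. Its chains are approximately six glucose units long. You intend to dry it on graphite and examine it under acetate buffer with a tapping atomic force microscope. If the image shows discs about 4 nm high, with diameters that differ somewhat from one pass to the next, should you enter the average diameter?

Diagnosis: Do not average them. This cellulose, dried and rehydrated, gives round features on graphite that the tip tracks poorly. Their height matches that of a single sheet, but it does not make their diameters reliable.

Remedy: Prepare the sample again on freshly cleaved mica, where it gives measurable sheets. Apply 60 µL at about 4 mg/mL to roughly 1 cm², air-dry for 16 hours, rinse with deionised water and image under buffer. Rescan to confirm each outline, trying a gentler force first if it shifts. Draw several height profiles through each isolated sheet.

If you need to investigate the discs: They could be rearranged or selected cellulose assemblies, nanobubbles or drying residue, and none of these explanations is confirmed. Process loaded mica, loaded graphite and water-only graphite identically, then view several fields with one probe. Discs that also occur on the blank must not be counted as cellulose. Discs confined to loaded graphite show only that appearance depends on the support. If neither support gives sheets, check the batch and deposition.

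Record: Send the widths of the stable sheets, specifying that they were mica-bound, dried and rehydrated.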